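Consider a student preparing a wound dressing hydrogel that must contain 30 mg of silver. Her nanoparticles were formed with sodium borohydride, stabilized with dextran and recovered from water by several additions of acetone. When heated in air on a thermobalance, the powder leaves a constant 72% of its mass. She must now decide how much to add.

Measure the silver directly before calculating the dose. Digest a weighed portion in nitric acid, determine its silver fraction by plasma emission spectroscopy, and divide 30 mg by that fraction.

Dividing by 0.72 risks underdosing. The reductant leaves sodium borate, which acetone can precipitate with the particles despite repeated washing. Because this salt withstands heating, a constant residue sets only a maximum for silver. The dose could fall short by roughly a sixth, although that size is poorly established. Comparing the assay with the residue reveals the gap for the batch at hand.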